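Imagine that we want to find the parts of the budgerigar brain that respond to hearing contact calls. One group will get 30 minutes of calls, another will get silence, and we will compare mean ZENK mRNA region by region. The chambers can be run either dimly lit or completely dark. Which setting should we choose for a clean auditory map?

Choose darkness, but also film both groups under infrared and compare only awake, still birds.

To see why, write a region's expression in a simple additive sketch as Z = B + H + M. Here B is baseline, H is induction from hearing the calls, and M is induction from movement, which occurs in parrots as well as songbirds. Subtracting group means gives:

Playback − silence = H + (M during playback − M during silence).

This equals H only when the bracket is zero. If calls increase movement, a movement area looks auditory even with H = 0.

Darkness does not guarantee a zero bracket, since songbirds can hop to playback without any light. For budgerigars that is a risk to check, by filming about eight through matched 30-minute periods of silence and calls and counting movements blind.

Among still birds, both M terms are near zero, leaving H. If calls change movement and a fraction p stay still, retaining n takes about n/p birds. If movement is equal, match or adjust for it. Otherwise, analyze movers separately and map hearing where still listeners exceed still controls.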